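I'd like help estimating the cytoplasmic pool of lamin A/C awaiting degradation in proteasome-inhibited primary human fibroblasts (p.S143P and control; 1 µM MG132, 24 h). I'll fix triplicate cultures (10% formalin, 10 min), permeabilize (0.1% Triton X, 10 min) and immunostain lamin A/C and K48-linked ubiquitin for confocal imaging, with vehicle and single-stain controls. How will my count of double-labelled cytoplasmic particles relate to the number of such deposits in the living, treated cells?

A double-labelled particle marks lamin A/C and K48-linked chains concentrated within the same optical volume, roughly 250 nm across and 700 nm deep. The main alternative source is damaged nuclei, since mutant lamin could weaken the envelope. For preparation to inflate the count, however, lamin would have to escape and gather into ubiquitin-rich bodies during processing. Formalin crosslinks the lamina and existing deposits before the mild detergent arrives, so substantial creation or loss of particles is unlikely.

Material released during the 24-hour treatment would already be present in the living cell. Leaked soluble lamin would give a haze, while micronuclei and apoptotic fragments would usually contain DNA and can be excluded with a counterstain. DNA-free, ubiquitinated lamin deposits belong in the count even if they originated in the nucleus.

Chance overlap also deserves consideration, because MG132 increases K48 staining generally. If no shared deposits existed, ubiquitin puncta would still appear, but lamin would rarely match their position and shape through a z-stack. Coincidence would dominate only if puncta crowded the cytoplasm, which can be assessed by shifting one channel locally. The single-stain controls address bleed-through.

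The count should therefore be a reasonable estimate of the resolvable deposits present in the living cells at fixation, somewhat low where particles are faint or clustered. It is suitable for comparing genotypes and treatments as particles per intact cell. It omits diffuse lamin, and colocalization supports, without proving, that the lamin itself is tagged for degradation.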